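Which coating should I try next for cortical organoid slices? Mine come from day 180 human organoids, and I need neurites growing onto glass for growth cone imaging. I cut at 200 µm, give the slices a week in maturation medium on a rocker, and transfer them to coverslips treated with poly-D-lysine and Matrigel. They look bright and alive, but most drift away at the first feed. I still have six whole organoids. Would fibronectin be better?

Keep your coating and shorten that week of recovery to 1–3 hours. Slices can look perfectly well after days on a rocker and yet no longer stick. Possibly the cut face heals over, though that explanation has not been tested.

Have the coverslips ready, take one or two of your smaller remaining organoids, and do the cutting and plating in a single sitting. Transfer with a wide-bore tip, add medium slowly, and leave the first feed for two days. Look for processes at around four days. If you need a viral label, apply it to the uncut organoid 48 hours beforehand.

You will probably find necrosis inside, but don't slice the others early to head it off. The dead part tends to come away by itself, and the resulting doughnut is fine to plate.

There is no established cutoff for floating time. To check it in your hands, hold back a few slices and see how they attach relative to their same-day siblings. Recutting your old slices to expose a new surface is unproven, so save some whole organoids.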